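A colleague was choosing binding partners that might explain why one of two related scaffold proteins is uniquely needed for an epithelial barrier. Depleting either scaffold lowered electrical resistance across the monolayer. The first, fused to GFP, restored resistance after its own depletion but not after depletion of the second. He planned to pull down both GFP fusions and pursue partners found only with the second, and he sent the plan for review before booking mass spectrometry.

The booking should wait, because the unique role has not been established. GFP could hinder a contact that the first scaffold needs only when covering for the second. The fusion would then pass its own rescue and fail the other in the same resistance assay. A pull-down with that fusion could also miss the hindered partner, appearing to confirm the mistake.

The essential step is to repeat the failed rescue with untagged protein. Make both scaffolds untagged and knockdown-resistant, with GFP expressed separately. Test empty vector, each scaffold and the existing fusion in both depletions. Compare resistance with unrescued and control monolayers, and compare expression by immunoblot.

If the untagged first scaffold restores the barrier after loss of the second, it can substitute at that level, and the reason for pursuing only exclusive partners falls away. If it fails despite adequate expression and self-rescue, while the second succeeds, the search is justified. Evidence for this kind of tag effect is limited, and the two forms may well agree, but the shortlist depends on finding out.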